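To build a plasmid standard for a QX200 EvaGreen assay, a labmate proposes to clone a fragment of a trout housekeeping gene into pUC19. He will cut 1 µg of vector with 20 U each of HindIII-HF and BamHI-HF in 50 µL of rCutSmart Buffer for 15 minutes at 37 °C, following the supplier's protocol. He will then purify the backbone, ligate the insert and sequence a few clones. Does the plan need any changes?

No, this is a sound double digest. The two enzyme names deserve a second look in a ddPCR project, because both leave DNA largely uncut when about 5 U is added directly to QX200 EvaGreen Supermix for 15 minutes at room temperature. Anyone depending on a digest during PCR setup should reproduce those exact conditions and examine the DNA on a gel beside uncut and buffer-digested controls, even with a recommended enzyme. One that fails there is replaced with one that cuts, such as ScaI-HF at 5.5 U per 22 µL where the sites are suitable.

His digest, however, takes place in rCutSmart at 37 °C. That is the enzymes' own buffer at their intended temperature, and both cut well in it. The plasmid's eventual use in an EvaGreen assay has no bearing on this cloning step. A test in supermix would tell him nothing about it, and changing enzymes would give him the wrong ends for his insert.

He should keep both enzymes, follow the supplier's protocol and go on to the ligation.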